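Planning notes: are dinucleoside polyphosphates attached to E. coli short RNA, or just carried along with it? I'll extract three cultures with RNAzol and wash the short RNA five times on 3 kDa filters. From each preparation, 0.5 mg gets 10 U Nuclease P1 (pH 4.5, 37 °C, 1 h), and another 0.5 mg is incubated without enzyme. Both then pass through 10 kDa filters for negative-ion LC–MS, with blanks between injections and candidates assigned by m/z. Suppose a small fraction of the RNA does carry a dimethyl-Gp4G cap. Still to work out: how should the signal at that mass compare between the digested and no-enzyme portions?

The comparison rests on which bonds Nuclease P1 cuts. It hydrolyses the 3′–5′ phosphodiesters of RNA to give nucleoside 5′-monophosphates, but largely spares the phosphoanhydride bonds of a 5′–5′ bridge. It should therefore cut just after the first transcribed G and release dimethyl-Gp4G intact. Ten units for an hour should be ample for 0.5 mg, and pH 4.5 is within the enzyme's working range.

Could the acidic incubation release the cap without enzyme and erase the difference? That would require substantial backbone cleavage right beside the cap, and RNA phosphodiesters are near their most stable at pH 4–5. One hour at 37 °C will release a negligible amount.

In the digested portion, the freed cap, about 896 Da, will pass readily through the 10 kDa filter. In the no-enzyme portion, it stays attached to RNA, most of which is retained. Any capped RNA short enough to slip through still has the mass of the whole oligonucleotide. Free dinucleotide from the cells should be largely removed by the five washes, and whatever remains in solution contributes to both portions.

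Expected result: provided the amount is above the detection limit, all three digests should show a clear peak near m/z 895.06 (singly charged) or 447.03 (doubly charged), while their no-enzyme partners show little or nothing above the blanks. Simple carry-over in solution would instead give similar signals in both.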